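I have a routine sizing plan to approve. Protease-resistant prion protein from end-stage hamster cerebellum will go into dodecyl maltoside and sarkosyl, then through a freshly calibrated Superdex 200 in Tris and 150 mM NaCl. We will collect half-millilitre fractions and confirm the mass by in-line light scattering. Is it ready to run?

I notice that both measurements could respond to an additive present only in the sample. Particles that outpace their solubilizer may stall until it arrives, and the detector then sees both together. Two readouts can agree because they share an error.

For us, that means micelles of about 70 kDa, probably releasing adsorbed prions while outnumbering them perhaps ten thousandfold or more. I could end up "confirming" a trimer.

Detergent-treated prions can elute near BSA even when large. Late-disease material is mostly hundreds of kilodaltons upward, unlike some early-infection or freshly amplified samples. Since labs get mixed results, I need to test ours. I'll add a detergent-only injection and a run with detergents in the buffer. I'll also sediment the load and peak on density-matched velocity gradients, one containing detergent, with monomer and standards. If they contradict the column, the sedimentation bound goes in the report.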